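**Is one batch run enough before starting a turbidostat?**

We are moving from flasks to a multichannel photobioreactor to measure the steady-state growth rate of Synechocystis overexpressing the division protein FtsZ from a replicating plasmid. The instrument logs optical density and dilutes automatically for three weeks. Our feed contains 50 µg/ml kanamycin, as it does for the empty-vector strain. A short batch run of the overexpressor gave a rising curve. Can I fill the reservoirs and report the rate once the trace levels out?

A rate taken from that first plateau could describe a culture that is about to lyse. With a dosage-sensitive protein on a plasmid, early growth can occur at around four times the sustainable antibiotic dose, which may be just a tenth of what the empty vector tolerates. Selection probably enriches cells with more plasmid and hence more protein. A turbidostat keeps up that pressure just as serial transfers do.

Use your channels to try feeds at 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml, with inoculum raised near 3. Test plasmid-free cells at those concentrations as well. Run for the equivalent of several subcultures, regularly centrifuging the outflow. Blue supernatant means cells are breaking, even if the density looks steady.

Choose a feed that sustains growth without lysis and retains the plasmid. If it also lets plasmid-free cells grow, keep measurement runs short and check the plasmid often. Run the control on that feed and confirm elevated FtsZ by immunoblot.

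These ratios come from sparse experience with BolA in Fremyella, so your threshold may differ.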